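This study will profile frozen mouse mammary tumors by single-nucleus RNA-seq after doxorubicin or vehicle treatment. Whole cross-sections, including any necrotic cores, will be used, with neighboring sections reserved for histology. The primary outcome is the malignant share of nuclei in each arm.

We will apply mitochondrial cutoffs of 5% and 50% in parallel. Strict filtering can remove most nuclei, including likely tumor cells, from frozen anaplastic thyroid carcinoma, and this model needs checking for similar loss. Nuclei admitted only at 50% will be compared with the others on gene counts, intronic reads, lineage and inferred copy number. If 5% sacrifices many good nuclei or alters the malignant share, we will loosen it and report both analyses. Otherwise we will retain it and check tumor content histologically.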